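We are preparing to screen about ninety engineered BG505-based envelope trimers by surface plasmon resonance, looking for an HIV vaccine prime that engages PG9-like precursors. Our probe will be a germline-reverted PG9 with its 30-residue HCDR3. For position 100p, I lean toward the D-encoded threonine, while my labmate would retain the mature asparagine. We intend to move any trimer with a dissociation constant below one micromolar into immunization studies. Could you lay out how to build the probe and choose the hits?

Put tyrosine at 100p. Among PG9-like, 30-residue HCDR3s from unexposed people, it is commoner than either threonine or asparagine, so both of your options would misrepresent the cells you want to prime. The choice of probe matters, since BG505-based trimers can bind partially reverted PG9 in vitro while showing no detectable binding to the repertoire-informed germline.

Here is how to derive and use that probe.

1. Start with very deep heavy-chain repertoires from several HIV-unexposed donors, as these precursors can be rarer than one sequence per million.
2. Revert those D and J residues that are clearly templated.
3. Define a pattern from the D motif to the HCDR3 end, anchored at that end and with its spacing intact. Make 100p a wildcard, and let mutated D positions be germline or mature.
4. Search 30-residue HCDR3s with no requirement on the V-D junction. Should matches be few, try including nearby lengths after checking that they favor similar residues.
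5. Count a clonotype only once within each donor, and express each residue as a fraction of all those counted.
6. Verify that the leader, which you should expect to be tyrosine, turns up across donors and clonotypes and still leads with any one donor removed. Flag sparse counts or close calls.
7. Express the probe and run the ninety trimers. For any measured earlier with threonine or asparagine, compare that probe with one differing only by tyrosine at 100p, and re-screen if binding changes.
8. Measure the hits against a diverse set of natural precursors.

The tyrosine construct is a workable probe and your best bet, though it is not shown to lead to better immunogens. Your affinity cutoff is also insufficient by itself. Natural precursors differ at many junction positions, and a trimer that binds your probe below one micromolar can fail to bind them detectably. Use the cutoff to make a shortlist, and immunize with the trimers that also bind natural precursors.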